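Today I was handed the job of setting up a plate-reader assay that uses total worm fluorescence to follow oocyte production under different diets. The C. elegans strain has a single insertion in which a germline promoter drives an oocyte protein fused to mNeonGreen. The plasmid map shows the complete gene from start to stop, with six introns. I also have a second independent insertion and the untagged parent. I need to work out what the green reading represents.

My first thought is that a germline promoter plus an oocyte protein means oocyte light. But that prediction uses only part of the construct. Introns can hold enhancers for other tissues, and a plate reader would add any intestinal expression to the total.

I will start by listing every native piece retained, including the promoter, the six introns and the untranslated regions. Then I will scan both intron strands for sites of tissue-defining factors, especially the GATA factors that drive intestinal transcription. Chance gives about 2Lp matches, where L is total intron length and p is the probability of a match at one position given the base composition. Hits will only tell me where to look. If they are present, my prediction is oocytes and quite possibly intestine. I cannot say how often this happens or how bright it would be, since neither is established.

The check that matters most is microscopy of whole animals, with one exposure long enough for dim tissues. Gut granules glow anyway, so I will image age-matched untagged worms identically on each diet, subtract their mean intestinal intensity, and compare the remainder with their variation. An excess confined to the green channel and present in both insertions is probably real.

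If I find one, I will look for transgene RNA in the intestine to separate local expression from imported protein. Next I will compare a version with mutated sites or synthetic introns at the same locus. Should the signal persist, I will examine the promoter, untranslated regions and insertion site.

Because this assay needs one tissue, I would then rebuild from cDNA with synthetic introns and image that strain too. Even a strain that rescued the mutant would need this check. Nor would I claim that the native gene is active in the gut without examining its own product.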